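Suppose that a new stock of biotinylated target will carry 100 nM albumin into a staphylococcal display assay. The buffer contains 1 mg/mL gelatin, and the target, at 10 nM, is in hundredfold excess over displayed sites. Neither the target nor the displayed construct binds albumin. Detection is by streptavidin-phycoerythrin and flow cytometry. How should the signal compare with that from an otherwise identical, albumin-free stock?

Depletion of target by the cells is a common concern, but the hundredfold excess disposes of it. The other question is whether a stabiliser is really a bystander. Additives can reshape a process when their concentration makes up for their weak interactions, as when molar ascorbate dissolves the dye aggregates that it is meant to supply with electrons. Albumin at hundreds of micromolar can itself inflate the staining of displayed binders, unnoticed by negative controls.

Such effects need bulk, however, and this albumin is thousands of times more dilute. At about 7 µg/mL, it adds less than 1% to the protein already present. It cannot appreciably crowd the solution, and the gelatin already coats the plastic.

Expect the same signal from both stocks, within ordinary scatter. Stain as usual, subtract the non-binding control and divide by display level.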